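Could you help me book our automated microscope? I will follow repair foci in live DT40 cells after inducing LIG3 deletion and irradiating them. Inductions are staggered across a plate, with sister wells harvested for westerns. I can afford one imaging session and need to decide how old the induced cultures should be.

Ordinarily you would await a blank western, but this band outlasts the start of apoptosis around day 4. Ligation is nearly gone by days 2 to 3.

Before booking, test daily whole-cell extracts for joining of linearized plasmid against diluted uninduced extract, and score apoptosis alongside. That reaction mostly measures LIG3, although LIG4 and LIG1 may still clear breaks in your cells. Image when joining is minimal and cells remain healthy, probably days 3 to 3.5, whatever the blot shows. Experience elsewhere is mixed, so let this pilot confirm the date.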